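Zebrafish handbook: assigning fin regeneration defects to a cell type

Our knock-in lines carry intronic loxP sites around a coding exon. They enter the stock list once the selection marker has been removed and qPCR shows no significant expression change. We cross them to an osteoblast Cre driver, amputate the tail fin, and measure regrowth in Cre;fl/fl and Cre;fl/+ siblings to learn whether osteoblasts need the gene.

1. Compare protein and regrowth in Cre-negative fl/fl fins with wild type first. A line that passes our stock checks can still be nearly null everywhere, which the wild-type copy in Cre;fl/+ fish conceals.
2. Score both Cre groups alongside them, because only the additional, Cre-dependent defect reflects local deletion. Report any impairment without Cre.
3. If homozygotes regenerate equally badly with and without Cre, record a constitutive hypomorph. The responsible cell type remains unknown, so make a better allele or attempt osteoblast-specific rescue.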